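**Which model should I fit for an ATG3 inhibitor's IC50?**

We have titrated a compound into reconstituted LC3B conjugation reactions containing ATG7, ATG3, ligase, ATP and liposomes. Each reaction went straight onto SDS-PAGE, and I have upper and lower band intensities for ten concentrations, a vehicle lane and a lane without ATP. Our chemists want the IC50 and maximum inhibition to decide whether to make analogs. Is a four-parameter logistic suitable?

Most people would fit the lower band's share of each lane, but that band can contain AMPylated LC3B as well as lipidated LC3B. ATG7 makes this soluble intermediate upstream of your target, so a complete ATG3 inhibitor could appear partial, and its IC50 could shift. The ATP-free lane cannot warn you because it lacks both forms. Nor is a constant correction safe, as the intermediate may build up when conjugation slows.

The logistic is reasonable once you have better input:

1. Repeat the titration with a no-ATG3 reaction to represent complete inhibition.
2. Collect the intact liposomes at approximately 180,000 × g for 30 minutes.
3. Run the same percentage of each pellet and its supernatant.
4. Divide the lower pellet band by the summed LC3B bands from both fractions.
5. Scale these values so that vehicle is 100% and no ATG3 is 0%, then fit against log concentration, leaving the bottom plateau free.

There is no established general size for this bias. Check the lower supernatant band at every dose. If its share of total LC3B is always negligible, your original data are usable.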